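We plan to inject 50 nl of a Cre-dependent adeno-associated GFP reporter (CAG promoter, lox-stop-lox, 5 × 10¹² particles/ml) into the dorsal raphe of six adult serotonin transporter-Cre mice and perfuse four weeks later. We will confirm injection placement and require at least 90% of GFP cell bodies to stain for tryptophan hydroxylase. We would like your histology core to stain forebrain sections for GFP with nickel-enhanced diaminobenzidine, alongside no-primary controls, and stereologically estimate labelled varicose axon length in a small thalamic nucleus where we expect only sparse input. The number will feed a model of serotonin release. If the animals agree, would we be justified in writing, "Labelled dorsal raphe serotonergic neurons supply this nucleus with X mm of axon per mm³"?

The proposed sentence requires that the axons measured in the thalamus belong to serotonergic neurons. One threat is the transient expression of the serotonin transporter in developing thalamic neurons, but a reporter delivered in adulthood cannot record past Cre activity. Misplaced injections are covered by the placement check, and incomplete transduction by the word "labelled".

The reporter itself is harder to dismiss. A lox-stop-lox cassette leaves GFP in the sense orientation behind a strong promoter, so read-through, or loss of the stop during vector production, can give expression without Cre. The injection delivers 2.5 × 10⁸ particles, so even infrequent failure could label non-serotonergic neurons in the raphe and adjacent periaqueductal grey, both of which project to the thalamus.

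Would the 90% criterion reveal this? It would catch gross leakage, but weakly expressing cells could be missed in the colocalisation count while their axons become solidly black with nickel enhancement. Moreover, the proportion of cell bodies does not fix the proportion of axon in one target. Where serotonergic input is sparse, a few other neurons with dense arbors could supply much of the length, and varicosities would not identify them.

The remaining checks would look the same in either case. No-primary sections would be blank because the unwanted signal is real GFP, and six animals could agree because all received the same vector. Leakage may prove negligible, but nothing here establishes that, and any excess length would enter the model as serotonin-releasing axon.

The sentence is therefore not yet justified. What has to be established is which of the fibres contributing to X are serotonergic, in these six animals and in this nucleus. If a handful of stray neurons can dominate a sparse field, their contribution may vary with each injection, so neither a cell body percentage nor a leak estimate from other mice can supply the correction. The evidence has to come from the axons themselves.

Adult serotonergic axons carry the serotonin transporter and contain serotonin, which makes this practical. I would reserve a section series through the nucleus for immunofluorescence against GFP and both markers, use the diaminobenzidine series to locate the field, and estimate length from high-resolution confocal stacks. A GFP fibre would count only where transporter or serotonin staining follows it through successive planes, since an unrelated axon can cross it by chance. Nearby GFP-negative serotonergic fibres at the same depth would show that the antibodies had penetrated.

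Some genuine axons may stain weakly, so GFP-only length should be reported separately as unconfirmed. The confirmed length per unit volume is the figure to put into the release model, and with X defined that way the sentence would be justified.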